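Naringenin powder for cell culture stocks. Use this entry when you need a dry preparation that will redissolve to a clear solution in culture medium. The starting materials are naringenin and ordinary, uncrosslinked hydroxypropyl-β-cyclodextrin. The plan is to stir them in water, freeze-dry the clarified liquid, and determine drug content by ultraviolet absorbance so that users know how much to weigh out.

1. Confirm the carrier from its label. Soaking in ethanol and filtering gives roughly tenfold higher naringenin loading with carbonate- or citrate-crosslinked nanosponges, but this cyclodextrin is uncrosslinked and soluble, so aqueous complexation is right.
2. Dissolve the cyclodextrin in water, which favours binding, and stir with excess naringenin until the dissolved concentration levels off.
3. Filter and keep the liquid, because it contains the complex while the solid is leftover drug.
4. Freeze-dry that liquid, assay a weighed sample, and label the vial with its naringenin content.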